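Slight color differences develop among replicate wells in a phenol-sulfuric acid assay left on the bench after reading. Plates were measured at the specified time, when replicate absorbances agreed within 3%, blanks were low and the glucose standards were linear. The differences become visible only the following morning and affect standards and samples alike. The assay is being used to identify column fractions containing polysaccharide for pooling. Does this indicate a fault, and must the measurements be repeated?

No, this does not indicate a fault, and the measurements do not need repeating. The readings that count are those taken at the specified time, when the replicates agreed, the blanks were low and the standards were linear.

The color is stable for some hours, but it is not expected to stay uniform overnight. Strong sulfuric acid absorbs moisture from the air, and the colored products slowly change with exposure to air and light. These effects vary from well to well, particularly between the edge and center of a plate. Seeing the same drift in standards and samples fits ordinary aging of the reaction mixture.

Use the original absorbances to plot the elution profile and pool the fractions across each carbohydrate peak. Leave out the shoulders if purity matters most, or include them if recovery is the priority. Keeping a small aliquot of each fraction before pooling lets you revisit that choice. In future runs, plates can go into the appropriate acid and phenol waste once the readings are saved.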